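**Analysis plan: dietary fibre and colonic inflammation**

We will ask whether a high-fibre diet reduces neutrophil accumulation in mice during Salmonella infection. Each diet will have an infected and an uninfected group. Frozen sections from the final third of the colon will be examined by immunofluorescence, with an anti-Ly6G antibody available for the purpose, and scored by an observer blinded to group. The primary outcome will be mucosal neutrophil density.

Neutrophils will be identified by neutrophil elastase staining. Mouse distal colonic epithelium makes its own Ly6G and stains strongly even in uninfected animals, so scoring that marker alone would record normal lining as infiltrate. Because proximal epithelium has little or none, variation in sampling position could also pass for a dietary effect.

All blocks will be taken at a matched position, and cells positive only for Ly6G will not be scored. We will test the diet by comparing elastase-positive cells per square millimetre between the infected groups, each relative to its uninfected control.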